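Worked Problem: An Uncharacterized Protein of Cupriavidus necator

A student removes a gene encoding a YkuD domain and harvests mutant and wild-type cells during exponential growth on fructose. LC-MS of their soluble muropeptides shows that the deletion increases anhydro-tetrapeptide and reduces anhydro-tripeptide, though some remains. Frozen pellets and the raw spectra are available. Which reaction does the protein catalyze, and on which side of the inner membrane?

Neither question can be answered yet. Treating the peaks as substrate and product suggests a cytoplasmic L,D-carboxypeptidase. However, a wall deprived of a periplasmic L,D-transpeptidase contains fewer tripeptide stems and consequently sheds fewer. Three comparisons separate these explanations.

The spectra supply the first. Abundant UDP-MurNAc-tetrapeptide with diminished UDP-MurNAc-pentapeptide supports carboxypeptidase loss, because Mpl is returning untrimmed peptides to synthesis.

The pellets supply the second. Purify their sacculi and digest them with muramidase. Depletion of 3-3 cross-links, tripeptide stems and glycine-exchanged stems supports transpeptidase loss.

The third requires deleting ampG from both strains and sampling cells and supernatant. With import closed, an anhydro-tetrapeptide difference of cytoplasmic origin should disappear, whereas one inherited from the wall should remain.

Confirm the favored answer through signal-peptide prediction, an intact, functional fluorescent fusion and a purified-enzyme assay. The residual tripeptide settles nothing, since the wall could supply it in a carboxypeptidase mutant or through a second transpeptidase. Because these criteria derive from limited work in one species, require several to agree.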